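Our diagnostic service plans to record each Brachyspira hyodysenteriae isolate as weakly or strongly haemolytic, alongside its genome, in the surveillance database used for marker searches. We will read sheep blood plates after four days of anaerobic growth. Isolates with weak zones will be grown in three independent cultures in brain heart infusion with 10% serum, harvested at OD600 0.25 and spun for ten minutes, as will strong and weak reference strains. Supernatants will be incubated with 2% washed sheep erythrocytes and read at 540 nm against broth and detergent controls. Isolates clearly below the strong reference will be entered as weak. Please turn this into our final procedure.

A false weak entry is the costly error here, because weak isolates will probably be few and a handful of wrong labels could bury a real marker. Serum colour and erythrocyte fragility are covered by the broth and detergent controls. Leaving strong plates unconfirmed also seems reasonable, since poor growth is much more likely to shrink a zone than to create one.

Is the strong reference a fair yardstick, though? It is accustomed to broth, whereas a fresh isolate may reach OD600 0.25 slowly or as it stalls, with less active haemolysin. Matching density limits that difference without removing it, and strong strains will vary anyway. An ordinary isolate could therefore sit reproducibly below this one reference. Would that gap still be there if we harvested later? Haemolysin output can change as a culture grows, and strains need not share a schedule. One early sample cannot distinguish an isolate that makes little from one that makes it late, and three cultures only repeat that sample. A weak plate does not settle it, because growth on agar may not reproduce a dense broth. We cannot say how often this would happen, but a second harvest costs little beside a lost marker.

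Our final procedure is to read plates at four days and enter strong zones as strong. We sample three cultures of each remaining isolate, and of both references, at OD600 0.25 and again at roughly twice that density, assaying the supernatants as proposed. An isolate is entered as weak only if it stays clearly below the strong reference, and nearer the weak one, at both densities. One that catches up is recorded as strong and density dependent. Anything else stays unresolved and out of marker searches.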